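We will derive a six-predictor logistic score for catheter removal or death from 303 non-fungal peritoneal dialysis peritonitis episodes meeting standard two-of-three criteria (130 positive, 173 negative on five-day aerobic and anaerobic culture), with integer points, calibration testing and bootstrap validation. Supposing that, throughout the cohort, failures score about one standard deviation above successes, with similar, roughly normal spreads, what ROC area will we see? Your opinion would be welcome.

You should see an ROC area of about 0.76. The area is the probability that a randomly chosen failure scores higher than a randomly chosen success. For two normal distributions with equal spread and means one standard deviation apart, that is Φ(1/√2), where Φ is the standard normal cumulative probability.

The feature that gives me pause is that 57% of episodes were culture-negative. If these were milder, or sometimes not infections, pooling them could change how well the score separates outcomes. To alter this answer, though, they would have to change the separation or shape of the score distributions, and your supposition fixes both throughout the cohort. These episodes also meet the standard definition of peritonitis, so they belong in the population where the score would be used.

The expectation of 0.76 therefore holds. If around 60 episodes end in failure, the 95% interval would be roughly 0.69 to 0.83, and ties from integer points should cost little. That is moderate, useful discrimination.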